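A pollution model that matches the air samples seems to have found the culprits. But omit a minor source, gas combustion, and it can match almost as well while blaming much more on burning garbage, probably because chemicals from the gas must be assigned somewhere.

Brain spectroscopy has its own version. Software given no entry for large background molecules can stretch the signal of the messenger GABA, probably counting them as GABA. Whatever an analysis cannot adjust, it makes up for elsewhere.

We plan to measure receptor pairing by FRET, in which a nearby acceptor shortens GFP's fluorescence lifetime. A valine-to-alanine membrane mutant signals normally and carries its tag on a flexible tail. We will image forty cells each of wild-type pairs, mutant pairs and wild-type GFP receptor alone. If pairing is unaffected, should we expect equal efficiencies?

The mutant's starting lifetime is being dictated, like those lists of sources and signals, leaving efficiency to absorb any discrepancy. Expect equality only if the two baselines agree. A longer mutant baseline would suggest weakened pairing, and a shorter one strengthened pairing.

No analogy predicts which, if either, will occur. For unknown reasons, a remote mutation can change GFP's lifetime by around 0.4 nanoseconds, enough to cancel an entire FRET signal, in a receptor that travels and signals normally. So add mutant cells without acceptor to every session, image them identically, and express each receptor's lifetime drop as a fraction of its own donor-only value.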